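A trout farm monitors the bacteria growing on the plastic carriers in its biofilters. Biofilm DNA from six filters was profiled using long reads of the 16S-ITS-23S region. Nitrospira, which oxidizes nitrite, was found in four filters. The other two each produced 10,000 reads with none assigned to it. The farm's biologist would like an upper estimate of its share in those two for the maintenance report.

Work forward from the biofilm. Suppose Nitrospira supplies T of the B ribosomal templates present. Each of its templates becomes a correctly labeled read with efficiency e, against a community average E. Among N reads, the expected count is N × (T/B) × (e/E).

A zero becomes unlikely, at the 5% level, once that expectation reaches three. The largest plausible share is thus 3/(N × e/E).

With equal efficiencies, this is 0.03%. If amplification or classification nearly fails, making e/E one thousandth, it is 30%. The count table cannot distinguish these cases, so a major biofilm member could sit behind either zero. Nor can the four positive filters supply e, because their true abundances are unknown and their strains may differ.

Search the unfiltered reads and unassigned variants for Nitrospira. Then, most importantly, assay both extracts by targeted and total bacterial qPCR, with blanks and known positives. Report the measured fraction of 16S copies or, if negative, the validated detection limit. Leave the figure blank until then.

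Evidence for such severe losses is limited and inconsistent. Sequencing a known mixture containing biofilter strains tests this workflow directly.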